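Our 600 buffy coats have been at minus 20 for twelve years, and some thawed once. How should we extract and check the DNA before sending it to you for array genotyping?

Most should still genotype well, since DNA in buffy coats usually survives long storage and a single thaw. I would pilot 24, including a dozen that thawed, before extracting the rest.

1. Thaw quickly at 37 °C, move to ice and mix well. Take about 200 µL, keeping any remainder at minus 80.
2. Use a magnetic bead or silica column blood kit with proteinase K, digesting longer if there are clots. Salting out is cheaper for larger volumes. Elute in 50 to 100 µL of low-EDTA TE.
3. Quantify with PicoGreen or Qubit, because absorbance overestimates usable DNA. A typical target is 20 µL at 50 ng/µL, but confirm your array's submission requirements before diluting.
4. Check purity, aiming for A260/280 of 1.7 to 2.0 and A260/230 above about 1.5.
5. Run the pilot, all previously thawed samples and 10% of the others on a gel or TapeStation. Most DNA should exceed 10 kb.
6. Ship on dry ice in sealed plates, randomised by study group and thaw history, with a manifest giving ID, well, concentration and recorded sex.

Send the pilot first, and proceed if call rates reach about 98%. Bead cleanup can rescue dilute or impure extracts, and moderately degraded samples are still worth submitting. Flag any collected in heparin, which can inhibit amplification.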